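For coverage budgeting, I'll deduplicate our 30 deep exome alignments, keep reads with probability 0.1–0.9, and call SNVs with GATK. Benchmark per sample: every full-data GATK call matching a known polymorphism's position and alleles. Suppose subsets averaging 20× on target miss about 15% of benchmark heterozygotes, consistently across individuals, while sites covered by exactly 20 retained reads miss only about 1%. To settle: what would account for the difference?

The obvious reading is uneven coverage. A mean of 20× describes a wide spread of local depths, because capture varies with GC content, bait performance and distance from the bait. With exactly 20 reads, a heterozygote has about ten supporting the alternate allele and is nearly always called. With five reads, it has one or none about 19% of the time, and with three reads, half the time. Deep sites cannot compensate, since their sensitivity is already near 100%. As a rough illustration, if a quarter of sites have fewer than eight reads and are missed 55% of the time, while the rest are missed 2% of the time, the overall loss is about 15%.

What could undo this reading is the benchmark, which comes from the same reads and caller. If it held many false heterozygotes that vanished on downsampling, I would be counting artefacts as misses. However, roughly one in seven would have to be false to explain the gap, which is implausible for deep calls matching both the position and alleles of known polymorphisms. The same benchmark also gives only 1% misses at 20 reads. Variants missed even at full depth are absent from both figures, so they cannot create the difference. Nor should the thinning create it, since random retention of deduplicated reads preserves relative coverage and allele balance on average.

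Uneven coverage holds as the explanation. The 15% is the miss rate at each local depth averaged over all benchmark sites, and it is dominated by the shallow ones, including any in the target flanks. For the budget, I'll combine the sensitivity curve with the per-site depth distribution at each retention level and choose the mean that gives the recall we need. Bringing most targets to 20 reads will take a mean of roughly several times 20×.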